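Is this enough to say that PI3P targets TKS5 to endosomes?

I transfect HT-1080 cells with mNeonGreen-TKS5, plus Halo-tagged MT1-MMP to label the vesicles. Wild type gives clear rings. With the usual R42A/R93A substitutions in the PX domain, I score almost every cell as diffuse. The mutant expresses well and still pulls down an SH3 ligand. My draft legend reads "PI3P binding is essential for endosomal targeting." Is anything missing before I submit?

That legend goes beyond your data, because those two arginines do different jobs. R42A removes detectable phosphoinositide binding, but the protein still associates with MT1-MMP and its recruitment falls only slightly. R93A keeps most lipid binding while losing MT1-MMP association and recruitment. Combining them makes a modest lipid contribution look essential. Your vesicle label may be the recruiter, and the SH3 pull-down cannot reveal a lost PX interaction.

Make each substitution separately. Test lipid binding and MT1-MMP co-immunoprecipitation with both full-length TKS5 and the PX domain alone. Then segment the Halo-positive vesicles and measure green intensity inside them, since a "diffuse" score misses partial changes. Match expression of both constructs, because extra MT1-MMP can drive recruitment.

For independent support, film wild type for 15 minutes after adding 6 µM SAR405 to deplete endosomal PI3P. Also try tailless MT1-MMP in knockout cells, where native protein cannot cover for it.

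Lipids might count for more without MT1-MMP overexpression. For now, your legend can say "Targeting requires an intact PX domain," with the lipid contribution left open.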